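Dear colleague,

Agrobacterium is used to carry reporter genes into cotton seedlings so that promoter activity can be measured. The inoculation also switches on wound-responsive genes, so a promoter's apparently normal activity may partly reflect infection.

Similarly, plasmids are put into primary blood vessel cells to express a gene, but expression is often poor, probably because foreign DNA provokes an immune response that suppresses it. Each procedure draws a reply from the cells.

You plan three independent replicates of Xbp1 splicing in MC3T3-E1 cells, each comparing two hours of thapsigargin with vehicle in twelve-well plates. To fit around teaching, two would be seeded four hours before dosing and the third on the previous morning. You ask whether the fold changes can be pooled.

Your replicates differ in how recently they were handled, and a temporary reaction to handling will vary with that interval. Seeding is your inoculation or transfection, and splicing is the reply. The two hurried replicates will have inflated denominators and probably smaller fold changes. Pooling would likely understate the drug's effect and make it look erratic.

Passaging alone drives Xbp1 splicing in this line, with a maximum around six hours and recovery by 24. It accompanies spreading, and omitting trypsin won't prevent it. Nor can you safely subtract it, because splicing may saturate. Seed all three replicates at least 24 hours before dosing, keep that interval and the plastic identical, and report each vehicle's spliced fraction beside its fold change.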